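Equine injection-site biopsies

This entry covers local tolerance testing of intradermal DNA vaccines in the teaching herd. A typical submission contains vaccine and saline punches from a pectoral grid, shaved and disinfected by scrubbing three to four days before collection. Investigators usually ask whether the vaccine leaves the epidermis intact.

These samples carry preparation injury as well as any vaccine effect, because shaving and scrubbing can leave invisible ulcers and inflammation for days.

1. Expect lesions in saline punches too, since rest does not guarantee healing.
2. Request untouched and prepared, uninjected skin to reveal the background.
3. Blame the vaccine only for excess ulceration. Withhold safety claims when controls are ulcerated, because effects may be masked.
4. Advise gentle clipping next time, with shaving immediately before biopsy, to limit inflammation. Confirm this untested approach with pilot punches.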